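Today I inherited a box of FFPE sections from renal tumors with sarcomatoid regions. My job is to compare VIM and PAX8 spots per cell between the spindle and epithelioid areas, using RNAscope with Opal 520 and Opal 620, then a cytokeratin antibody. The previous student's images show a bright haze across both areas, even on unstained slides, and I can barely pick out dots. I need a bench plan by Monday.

Most people would first try bleaching the haze during pretreatment, and that was my instinct too, since it keeps alkaline peroxide away from the probes and dyes. But my target RNA is already there. Bleaching before hybridization impairs staining, probably because the alkali breaks that RNA down. I could end up with beautifully dark slides and mistake missed transcripts for loss of PAX8.

Could I bleach last? That gambles with both Opals. What I need is a moment when the RNA has already been recognized but no HRP reagent or fluorophore has arrived. That moment comes right after AMP3, and the assembled trees hold up well enough to give spots I can count.

So I will pretreat as normal, with retrieval and protease. The kit's peroxide block does a different job and keeps its place. I will hybridize, work through AMP1, AMP2 and AMP3 with their washes, and rinse briefly in PBS.

Then comes the bleach, made fresh as 4.5% hydrogen peroxide with 24 mM sodium hydroxide in PBS. The slides will lie flat in it, in a transparent dish over a white lightbox, for 30 minutes. Afterward I must rinse really well, first in sterile deionized water and then in wash buffer, or residue may hamper the HRP. Each channel then gets its HRP reagent, Opal and blocker in turn. Cytokeratin follows, then counterstain and coverslip.

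How far can I trust this? The support is qualitative, the RNA explanation is presumed, and I cannot assume that late bleaching costs nothing, especially when staining by hand. Monday therefore goes to controls on expendable adjacent sections: POLR2A and dapB, each bleached and unbleached, with the microscope settings locked. I will proceed if the haze falls, POLR2A spots per cell stay level and dapB remains essentially clear. If I lose spots, I will try fewer minutes at the same stage. If my unbleached slides turn out readable, I will drop the bleach altogether.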